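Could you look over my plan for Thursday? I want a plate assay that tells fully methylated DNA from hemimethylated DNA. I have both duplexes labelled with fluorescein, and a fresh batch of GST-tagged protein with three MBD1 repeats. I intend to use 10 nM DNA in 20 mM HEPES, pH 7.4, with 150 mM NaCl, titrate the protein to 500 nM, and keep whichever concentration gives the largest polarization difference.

Raise both the salt and the protein, starting at 400 mM NaCl and 1.5 µM fusion. In your proposed buffer, expect binding with essentially no methylation preference, likely because repeated domains grip any DNA electrostatically. Competitor DNA remains an untested alternative.

Titrate both duplexes to several micromolar protein at 150, 300 and 400 mM NaCl. Fit the dissociation constants, choose salt giving a large Kweak/Ktight while fully methylated DNA still nears saturation, and use protein near √(Kweak × Ktight). Other groups have had mixed results, so let your own curves decide.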